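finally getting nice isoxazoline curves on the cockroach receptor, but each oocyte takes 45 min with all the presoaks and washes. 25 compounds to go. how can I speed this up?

Drop the washes between concentrations and run cumulative curves, since isoxazolines barely wash out anyway. After two or three stable EC50 GABA pulses, apply four or five ascending concentrations, keeping compound present and pulsing every minute or so. Allow about four minutes per step, which should bring you to roughly 25 minutes. Spend the first 75 seconds or so of each step in compound alone, since without a presoak early pulses understate block and, at low GABA, the first might even exceed control.

Check this against a compound you've already measured, because short exposures underestimate potency. If the IC50 rises more than twofold, lengthen the steps. Include a vehicle run daily for rundown.

If onset is too slow, presoak groups of oocytes in glass dishes, one concentration each, and compare single responses with vehicle-soaked batchmates, about six per group. If you only need a ranking, test all 25 at two concentrations and save full curves for the best.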